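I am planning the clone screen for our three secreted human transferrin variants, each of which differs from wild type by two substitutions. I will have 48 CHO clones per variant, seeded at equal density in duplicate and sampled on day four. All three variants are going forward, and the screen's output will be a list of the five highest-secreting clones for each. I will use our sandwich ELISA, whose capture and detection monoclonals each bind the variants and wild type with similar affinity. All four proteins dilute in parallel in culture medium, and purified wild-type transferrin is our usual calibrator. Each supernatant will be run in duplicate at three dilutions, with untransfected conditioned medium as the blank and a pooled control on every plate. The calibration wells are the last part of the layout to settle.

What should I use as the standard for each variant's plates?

The output is a ranking within each variant, so every comparison that matters is between clones secreting the same protein. If a wild-type curve misreads one variant by a constant factor, all 48 values move together and the top five stay the same. Such a bias could matter if I were choosing among variants, but all three are going forward.

Two substitutions could still disturb an epitope, and a pair of monoclonals would be sensitive to that. Here, though, both antibodies bind the variants and wild type with similar affinity, so I have no reason to expect a serious loss of signal. A difference in curve shape would be more troublesome, because strong and weak secretors will be read at different dilutions and could swap places after back-calculation. The four proteins dilute in parallel in culture medium, which answers that concern in the relevant matrix.

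Background could mislead me if the medium contains supplemental transferrin or the CHO cells release something that cross-reacts. The untransfected conditioned medium would reveal either. Very strong secretors could saturate the assay, but three dilutions should expose that and give me a reading within range.

With 48 clones, two cultures, three dilutions and duplicate wells, each variant needs 576 sample wells, so its ranking will span at least seven plates. What I need most from the standard is therefore consistency from plate to plate. Our usual calibrator supplies that, and the pooled control will show whether a plate has drifted. Purifying each variant would cost three preparations, each with its own error in assigned concentration, and would only rescale the numbers. I expect any close call between fifth and sixth place to depend on variation between cultures, which no choice of calibrator would fix.

I am confident the usual standard is right for this screen. I will use purified wild-type transferrin on every plate for all three variants and go ahead as planned.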